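This method estimates the abundances of closely related viral lineages from wastewater reads. For SARS-CoV-2, fitting one root barcode per lineage, as Freyja does, misallocates abundance between neighbors even at good depth and reports spurious minor lineages. It can report only a child lineage while the parent is also common. On known short-read mixtures, expect about five times the abundance error of WEPP, which fits individual genomes (haplotypes) selected from a mutation-annotated tree.

The misallocation probably arises because circulating genomes differ from their lineage's root and share some of a neighbor's mutations. The spurious lineages may come from overfitting or from that same mismatch.

For SARS-CoV-2 data, use WEPP, then sum by lineage. Haplotype fitting alone does not guarantee the gain. Supply a complete, lineage-labeled tree covering your sampling period, since both tools miss lineages absent from it. WEPP's defaults are one way to configure the fit:

1. Mask bases below Phred 20 and, for Illumina reads, alleles below 0.5%.
2. Place reads on the tree by parsimony and greedily select up to 300 haplotypes.
3. Add at most 50 neighbors each, to reach about 5,000 candidates.
4. Fit proportions by minimizing depth-weighted absolute differences between observed and predicted allele frequencies.
5. Merge haplotypes below 0.5% into their nearest candidate, rarest first, and refit.
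6. Add up to 500 neighbors within two mutations of each survivor. Repeat fitting, merging and expansion until stable, for at most ten rounds.

With short reads, the gain holds in simulations and laboratory mixtures, and real wastewater estimates agree better with clinical proportions. With nanopore reads, error falls about threefold in laboratory mixtures, but monthly averages from real hospital wastewater match clinical proportions about equally well with either tool. WEPP is also accurate on simulated RSV-A and mpox.

Before switching for another pathogen, simulate your neighboring lineages at your usual depth and quality from real local genomes withheld from the tree. Compare Freyja, Freyja with 0.5% pruning and refitting, and WEPP. Keep the simplest accurate method, including plain barcodes if they suffice.

For separating neighboring SARS-CoV-2 lineages, default to WEPP with a current tree.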